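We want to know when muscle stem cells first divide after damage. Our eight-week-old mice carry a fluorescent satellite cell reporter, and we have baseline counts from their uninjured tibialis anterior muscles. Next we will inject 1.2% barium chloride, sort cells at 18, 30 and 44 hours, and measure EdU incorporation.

Cells available for sorting equal the starting population multiplied by the surviving fraction, and any timing describes those survivors. Barium chloride kills satellite cells as well as fibres, with even 10 µL removing about half. Raising the volume to 50 µL for coverage lowers survival further and postpones division. Both yield and timing therefore depend on volume, although proliferation evens out by day four. It follows that you should inject 10 µL throughout and accompany each EdU percentage with the remaining fraction, calculated as cells per injured muscle divided by cells per uninjured muscle.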